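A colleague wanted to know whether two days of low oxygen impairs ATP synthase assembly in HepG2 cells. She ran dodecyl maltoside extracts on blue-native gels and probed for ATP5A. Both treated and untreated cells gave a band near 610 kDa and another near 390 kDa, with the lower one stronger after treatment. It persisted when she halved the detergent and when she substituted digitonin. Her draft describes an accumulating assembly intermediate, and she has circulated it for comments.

The conclusion is not yet supported, because every run contained Coomassie G-250. This dye can release F1 from Fo, producing the same 390 kDa band as a real intermediate. Her detergent controls all retained it and therefore cannot rule it out. Obvious F1 in untreated cells is a further warning, since healthy material should contain little or none.

She should base the measurement on high-resolution clear-native PAGE. That means loading matched extracts with glycerol and Ponceau S, and replacing the blue cathode buffer with 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% dodecyl maltoside. After running at 4°C with the front retained, she can report holoenzyme over total ATP5A signal as a semi-quantitative estimate, confirming the upper band with anti-ATP8.

Her existing blots cannot be corrected numerically. The artefact is documented only qualitatively and may differ between treatments. Splitting one extract between the two methods will help her interpret them. F1 confined to the blue gel points to the dye, whereas an increase after low oxygen that persists without dye would support her claim.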